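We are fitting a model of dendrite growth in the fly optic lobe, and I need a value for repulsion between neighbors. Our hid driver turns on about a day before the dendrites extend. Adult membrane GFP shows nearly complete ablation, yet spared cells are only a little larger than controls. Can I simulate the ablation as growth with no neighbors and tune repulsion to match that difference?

That could underestimate repulsion, because removal can take days and your cells may have grown among lingering neighbors. Half the signal might remain two days after onset, although that figure rests on little evidence. Before fitting, image early, middle and late growth. Divide GFP by neuropil counterstain in matched regions to obtain R, then calculate the remaining fraction as mean R(ablated) / mean R(same-age controls). Repeat with a driver starting at least 36 hours before growth. Fit using whichever leaves least during growth without disrupting the tissue, and treat its remaining fraction as a rough proxy for neighbor material, including debris.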